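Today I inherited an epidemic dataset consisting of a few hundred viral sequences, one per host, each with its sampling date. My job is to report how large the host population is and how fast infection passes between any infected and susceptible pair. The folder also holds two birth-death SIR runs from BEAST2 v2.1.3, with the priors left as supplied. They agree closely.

Agreement does not establish accuracy. Both runs could make the population roughly five times too big and transmission ten times too slow. I will re-estimate those by approximate Bayesian computation: propose parameters, simulate ten trees pruned to my tip count, average their tree-shape kernel similarity to my dated tree, and preferentially accept closer matches for about 10,000 steps. That approach is weaker on removal and sampling, so those stay with BEAST2. Not every lab sees this bias, so I will first try both methods on similar alignments simulated with known parameters.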